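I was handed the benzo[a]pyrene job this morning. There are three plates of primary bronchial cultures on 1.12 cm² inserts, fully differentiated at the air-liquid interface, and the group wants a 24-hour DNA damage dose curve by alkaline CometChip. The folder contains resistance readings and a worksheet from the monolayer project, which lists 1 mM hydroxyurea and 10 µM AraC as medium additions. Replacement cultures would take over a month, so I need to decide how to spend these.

Differentiated bronchial cultures tolerate less repair trapping than the same cells grown as monolayers. If I copy the worksheet, my solvent controls will gain tail DNA and crowd the response I want to see. I still need some inhibitor to turn adduct repair into lasting breaks. It is tempting to think that slowly dividing tissue needs extra, but the adjustment goes downward, for reasons that remain unknown.

My first inserts will go to a pilot centered on 0.25 mM hydroxyurea with 2.5 µM AraC, supplied basally for all 24 hours. I will also run half, double and quadruple that mixture, plus none, since one laboratory's values may not fit our donor.

Each level gets solvent or benzo[a]pyrene. I need about 0.57 µg/cm², because doses that work on monolayers may show nothing here. That means 85 µL of 7.5 µg/mL per insert.

I will take a nontoxic mixture that gives a clear response over controls near 20% tail DNA. Then I can run 0.04–1.14 µg/cm² with and without it, giving each arm its own controls.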